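A physiologist might reasonably expect pieces of rat fat in identical culture medium to respond alike. However, the hormone angiotensin II turns down a fat-handling gene in abdominal fat collected at midday, and appears not to in fat collected at lights-on or after fasting. A relay protein is probably scarce at those times.

A yeast biologist might likewise expect ethanol to be ethanol. Yet the ADH2 promoter, a genetic switch that is strong in cells raised on it, is weak in minimal-medium cultures that turn to ethanol after exhausting glucose, possibly because protein production has slowed. In each case, the route into a condition helps determine the response to it.

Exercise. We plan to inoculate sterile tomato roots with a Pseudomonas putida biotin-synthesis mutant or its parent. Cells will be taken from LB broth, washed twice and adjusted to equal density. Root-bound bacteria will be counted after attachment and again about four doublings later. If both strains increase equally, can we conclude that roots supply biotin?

Solution. Not yet. The broth, like the rat's feeding or the yeast's glucose phase, precedes the measurement and may shape it. The resemblance is only one of pattern, since the concern here is a stored vitamin. LB contains biotin, and cells holding sixteen times their minimum could double four times without more. We would then attribute the broth's contribution to the plant. Whether this species stores so much needs testing.

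A synthesis mutant can grow normally on carried-over cofactor, even if it seemed deficient in broth. Find a biotin concentration in defined medium that caps yield but keeps cells viable. Raise both strains with that amount and with an excess, inoculate roots with and without biotin added back, and sample for longer. A rescuable defect in the depleted mutant alone points to carryover. Investigate supply by the root only if that mutant keeps pace over many generations.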